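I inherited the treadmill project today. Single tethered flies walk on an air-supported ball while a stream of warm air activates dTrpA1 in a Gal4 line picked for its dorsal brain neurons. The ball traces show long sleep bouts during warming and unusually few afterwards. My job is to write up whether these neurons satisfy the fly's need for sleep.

Warm air also reaches any labelled ventral nerve cord cells, which could cause the later wakefulness even if brain cells induce sleep. Ball traces cannot tell me.

I will compare flies with and without tsh-Gal80, after imaging confirms cord expression is gone and brain targets are spared. For warming and recovery separately, I will subtract matched controls' baseline changes from the experimental changes and test Gal80's effect. If equally strong sleep leaves no later deficit, I will not claim satisfied need. Evidence from other setups is scant, so I need this check.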